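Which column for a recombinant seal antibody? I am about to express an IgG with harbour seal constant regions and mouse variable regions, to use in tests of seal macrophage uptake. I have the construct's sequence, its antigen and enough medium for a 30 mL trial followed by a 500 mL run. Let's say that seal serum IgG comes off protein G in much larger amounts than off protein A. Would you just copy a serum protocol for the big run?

I wouldn't, because a serum result can eliminate a resin that would suit your antibody. Serum IgG from the flying fox family can prefer protein G, yet recombinant black flying fox IgG1 purifies on either resin, and the protein A product binds antigen at least as well. If other subclasses are behind that serum preference, a single cloned subclass need not share it. If IgG1 itself prefers G, it still binds A well enough to give clean product. For your seal Fc, use the trial culture to find out.

1. Align your construct's own Fc with human IgG1 and look at the contact residues for each resin. If conservation of those residues is what lets the bat antibody bind both, as seems likely, it is a useful guide to which resin to try first.

2. Clarify the supernatant and save a sample. Load equal volumes onto small protein A and protein G columns, staying below capacity so that overloading isn't mistaken for poor binding. Keep both flow-throughs.

3. Wash protein A with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Measure that pH, since acetate holds it poorly.

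4. Wash protein G with neutral buffer and elute with 100 mM glycine, pH 2.7. Neutralise both eluates promptly.

5. Compare heavy chain, near 50 kDa on a reducing gel, in the load, flow-throughs and eluates, allowing for their volumes. This is the step that matters most, since equally clean eluates can represent very different yields.

6. Check that the IgG is intact by size exclusion, then compare antigen binding by ELISA at equal amounts of intact IgG.

Use protein G for the 500 mL run if a substantial share passes through A but is held by G. If A gives good recovery of active antibody, go ahead with A.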